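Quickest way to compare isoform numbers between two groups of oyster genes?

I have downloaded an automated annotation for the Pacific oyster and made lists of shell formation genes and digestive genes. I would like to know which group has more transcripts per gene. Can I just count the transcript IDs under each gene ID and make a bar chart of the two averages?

Those IDs come from software that builds transcript models and may retain only a fixed number per gene. Averaging then understates the isoform-rich group most. First tabulate counts for the entire annotation. If they halt abruptly at a low or round value, particularly with a pile-up, read that value as "at least this many". Report each group's fraction there, and leave those genes out of both averages. The bars will then describe only genes below the limit, and they are not corrected means. If the tail tapers smoothly, keep every gene.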